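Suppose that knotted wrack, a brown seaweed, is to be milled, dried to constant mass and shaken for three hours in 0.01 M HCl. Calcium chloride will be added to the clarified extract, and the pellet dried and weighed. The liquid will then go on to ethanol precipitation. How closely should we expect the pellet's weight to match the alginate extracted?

Variable water content is the usual concern, but seaweed and pellet are both weighed dry. The weakness lies in identifying a material by the way it was collected. Anything that behaves alike joins the total, which then exceeds the target. Virologists meet this when a shell protein sediments from culture fluid although no recognisable particles have formed, probably because it travels on membrane fragments.

Here calcium does the collecting, and other extracted solids could make the acid seem an effective alginate extractant. In sugar kelp, on limited evidence, such pellets can be mostly non-alginate, with more fucose than mannuronic acid, and their weight may be severalfold or even tenfold too high. We should suspect a poor match in wrack too, without borrowing that figure.

To find out, hydrolyse the pellet and measure fucose, mannuronic acid and guluronic acid by anion-exchange chromatography. Sum the two acids' mass fractions, correct for recovery using a known alginate, and multiply by 0.907 to obtain the alginate fraction. Analyse the ethanol precipitate too, since some alginate may escape calcium, and name each fraction by its sugars.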